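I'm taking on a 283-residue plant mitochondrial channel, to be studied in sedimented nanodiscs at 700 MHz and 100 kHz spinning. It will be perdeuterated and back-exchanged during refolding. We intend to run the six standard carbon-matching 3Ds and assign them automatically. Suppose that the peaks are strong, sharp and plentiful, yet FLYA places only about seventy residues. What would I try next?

With plenty of peaks, I'd look at how they are connected. The scheme files separate clues under one heading, then seeks another file with matching contents. With hundreds of files, some headings coincide and many contents look alike. Collecting the same clues again leaves those ties unbroken.

For me, the headings are amides and the contents are CA, CB and CO shifts. This kind of confusion probably explains why barrels of similar length in lipid crystals can stop at a quarter assigned. There isn't much evidence, and I can only suspect that it carries over to nanodiscs. Still, I could waste months remaking a good sample, or weeks averaging signals that are already strong.

What I'd need is a different kind of connection, so I should reserve time for it now. Short trials will tell me whether 4D (H)COCANH and (H)(CO)CACONH are affordable; they tie CO and CA together directly. My other option is 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which give the preceding and following nitrogens. If the diagnosis is right, adding either complete pair to the six should raise coverage substantially, perhaps to half. I wouldn't expect much from spectra beyond that. Once reruns with different peak lists level off, I'll inspect every automated stretch and continue by hand.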